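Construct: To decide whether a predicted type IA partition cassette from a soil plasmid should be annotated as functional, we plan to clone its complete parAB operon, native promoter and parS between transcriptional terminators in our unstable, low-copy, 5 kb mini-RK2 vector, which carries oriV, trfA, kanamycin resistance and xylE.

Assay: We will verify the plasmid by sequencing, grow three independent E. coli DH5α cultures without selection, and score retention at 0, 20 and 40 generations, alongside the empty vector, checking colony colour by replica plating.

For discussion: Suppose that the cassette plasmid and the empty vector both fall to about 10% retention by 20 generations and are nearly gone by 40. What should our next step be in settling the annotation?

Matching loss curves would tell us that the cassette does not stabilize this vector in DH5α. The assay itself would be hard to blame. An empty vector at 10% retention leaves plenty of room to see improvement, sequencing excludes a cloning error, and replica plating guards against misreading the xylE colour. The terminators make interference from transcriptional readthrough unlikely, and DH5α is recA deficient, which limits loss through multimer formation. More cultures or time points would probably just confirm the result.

Could a working cassette harm this particular vector, though? Type IA ParB loads at parS and spreads along neighbouring DNA, where it can silence genes. On a 5 kb backbone, trfA and oriV are at most a few kilobases away. Impaired replication could therefore cancel the benefit of partition and leave a curve resembling the empty vector's. Terminators stop RNA polymerase, so we cannot count on them to contain ParB, and a different host would inherit the same layout.

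We should keep the annotation as predicted and rebuild the construct with a tightly bound protein blocking each side. We would flank the whole cassette, including parS, with high-affinity lac operators, put lacIq on the backbone to keep them occupied, and grow without IPTG. Then we would repeat the retention assay, comparing cassette and empty vectors, each with and without lacIq. Clear stabilization over the matched empty vector would support a functional annotation, and dependence on lacIq would suggest that spreading had masked the activity.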